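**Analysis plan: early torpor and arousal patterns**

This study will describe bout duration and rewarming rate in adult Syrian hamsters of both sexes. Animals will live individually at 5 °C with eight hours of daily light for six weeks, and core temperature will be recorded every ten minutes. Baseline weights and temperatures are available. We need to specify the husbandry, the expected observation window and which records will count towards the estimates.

When torpor first appears in such records depends largely on feeding, and unlimited food would postpone it to about three months. Subject to explicit approval, we will therefore acclimate animals through day 20, target 115–135 g, clear hoards, and provide 10 g on day 21, 5 g on day 22 and 3 g daily thereafter, with water throughout. We expect onset near day 31, a single-laboratory estimate that we will pilot. Entry and sustained cycling will be reported separately, and only spontaneously ended bouts will count as cycles. Daily breathing checks and preset weight-loss and bout-length limits will govern rescue.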